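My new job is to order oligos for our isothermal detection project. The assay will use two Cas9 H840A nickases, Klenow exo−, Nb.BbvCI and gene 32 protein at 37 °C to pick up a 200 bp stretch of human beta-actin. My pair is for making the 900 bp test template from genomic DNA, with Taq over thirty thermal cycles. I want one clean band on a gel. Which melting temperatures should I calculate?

When Cas9 nicking starts the amplification at 37 °C, each primer needs a 3′ overhang beyond the exposed flap with its own Tm above 50 °C, or there is no exponential amplification. But my pair goes into a thermocycler with Taq. That is ordinary PCR, where heat separates the strands every cycle and the entire binding site is available. What we later do with the product doesn't change that. I'll calculate Tm across each primer's whole target-binding sequence, match the two within a few degrees, and place the order.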